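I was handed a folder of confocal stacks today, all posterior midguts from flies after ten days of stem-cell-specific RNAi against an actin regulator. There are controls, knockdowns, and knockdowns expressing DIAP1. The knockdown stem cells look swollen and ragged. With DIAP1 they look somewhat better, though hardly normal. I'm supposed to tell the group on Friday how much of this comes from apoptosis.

I can't interpret the leftover swelling yet, because DIAP1 alone can enlarge these cells. I need an age-matched set that includes DIAP1-only flies. If both DIAP1 groups are equally enlarged, size settles nothing.

The improvement could fool me too. Big cells are more ragged in any genotype, so having fewer would resemble rescue. I'll plot form factor, 4π × area/perimeter², against area. If it slopes, I'll compare gut medians from similarly sized cells: the combination versus DIAP1 for persistence, and versus knockdown for rescue. Then I'll vary my size cutoffs.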